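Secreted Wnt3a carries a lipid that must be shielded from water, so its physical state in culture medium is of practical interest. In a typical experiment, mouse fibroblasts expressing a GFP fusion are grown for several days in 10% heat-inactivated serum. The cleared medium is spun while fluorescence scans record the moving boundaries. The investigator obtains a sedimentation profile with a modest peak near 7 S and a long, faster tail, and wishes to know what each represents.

Interpretation begins with the serum bottle. Although serum supplies the carrier afamin, inactivation at 56 °C weakens its ability to form the 7 S Wnt3a–afamin complex. A profile dominated by large assemblies is therefore expected here, and reading it as a spoiled preparation would be a mistake. Such assemblies hold roughly half the signal even when the carrier is intact.

To establish the contribution of heating, divide one serum lot before culture into unheated, heated, and heated but afamin-supplemented portions. Sediment each conditioned medium unconcentrated and free of detergent, fit c(s), and correct to water at 20 °C. Exclude background seen with nonexpressing cells. Then compare the area near 7 S with the area from the probable trimer, near 9.6 S, upward. Heating should lower the first share, and afamin should restore it.

The large forms appear to remain active, and Wnt-binding proteins such as the Frizzled8 cysteine-rich domain can dissociate them. Verify activity with a reporter assay normalized to background-subtracted GFP fluorescence. These expectations rest mainly on tagged mouse Wnt3a, so test other Wnts separately.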